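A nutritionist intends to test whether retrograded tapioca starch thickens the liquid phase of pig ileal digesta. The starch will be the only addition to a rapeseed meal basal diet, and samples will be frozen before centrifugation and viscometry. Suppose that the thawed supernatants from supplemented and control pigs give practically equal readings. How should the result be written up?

The result can be taken at face value. Equal readings call for more work when pigs have eaten barley β-glucan extract, because those thawed supernatants resemble controls until both receive 10 minutes at 80°C, after which they are at least several times as viscous. Here the sole supplement is retrograded tapioca starch, for which heating uncovers no difference either. An extra heating step would leave the conclusion unchanged. Since centrifugation removes insoluble starch, name the fraction measured and report that the supplement had no detectable effect on supernatant viscosity.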